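When can you reuse a familiar number? Mice tested alone bury about half the marbles in their cage, leaving room to detect a calming drug. Nursing mothers with pups bury almost none, so an experiment designed around the ordinary baseline cannot show a decrease.

Pure poly(lactic acid) forms disordered crystals at low temperatures. Plasticized blends can form ordered ones, yet a small signal on reheating seems to confirm the old rule, and crystallinity is overstated. Both expectations belong to a different population.

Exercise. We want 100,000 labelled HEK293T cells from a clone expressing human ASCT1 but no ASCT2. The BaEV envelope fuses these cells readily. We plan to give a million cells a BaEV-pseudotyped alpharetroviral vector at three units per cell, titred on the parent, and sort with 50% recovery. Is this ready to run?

Solution. The forecast comes from cells with different equipment, so it will exaggerate the clone's resemblance to them. The parental titre corresponds to the ordinary burying baseline. Fusion, like the reheating signal, reassures us about a different process. The harvest will be far too small.

Human ASCT1 alone gives about 0.05–0.3% transduction at this dose, against over 75% with ASCT2. A million sorted cells would yield only 250–1,500, and the goal would require about 70–400 million. A modest margin is useless. Change to VSV-G, or measure several doses on this clone, subtract double-knockout background and size the sort from that result.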